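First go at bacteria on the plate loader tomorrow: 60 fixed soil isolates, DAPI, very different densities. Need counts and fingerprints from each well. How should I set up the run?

Run a quick dilution scout first, then stain a second plate at matched densities, because DAPI fingerprints shift with the ratio of dye to cells. Read stained 1:100 and 1:1,000 dilutions for about 15 seconds each, or use OD for rough matching if time is short.

Adjust to about a million cells/mL in filtered buffer, with 200 µL per well. Use your established staining conditions, or start with 1 µM DAPI for 30 minutes in the dark. Soil isolates often clump, so vortex well and check doubtful ones under the microscope. Brief sonication helps, while straining prevents clogs but loses filaments from the count.

Trigger on DAPI and set logarithmic scatter and fluorescence scales using your dimmest and brightest isolates, then lock the settings. Stay below about 1,000 events/s and record a fixed volume, say 50 µL at 30 µL/min, giving roughly 50,000 cells. Add counting beads if your instrument doesn't measure volume, and record every dilution.

Mix before each well and rinse afterwards. Include stained buffer, unstained cells, and a blank and repeated reference isolate in each row to reveal carryover and drift. Allow about three hours, staining in two batches if the reference shifts with time.

Try three wells first to check the plate definition and probe depth, and keep spare suspension for reruns.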